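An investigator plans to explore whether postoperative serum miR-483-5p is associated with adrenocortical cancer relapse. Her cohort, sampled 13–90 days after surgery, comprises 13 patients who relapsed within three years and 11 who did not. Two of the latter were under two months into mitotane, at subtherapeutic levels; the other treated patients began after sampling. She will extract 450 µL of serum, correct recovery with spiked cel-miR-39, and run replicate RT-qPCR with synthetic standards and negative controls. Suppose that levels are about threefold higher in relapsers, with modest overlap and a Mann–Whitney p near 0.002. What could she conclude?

It helps to follow the microRNA from its source to the tube. Once the tumour is removed, the miR-483-5p it released should be cleared over hours to days. By day 13, little of that original pool should remain, so a persistently high level plausibly reflects continuing release, perhaps from residual cancer cells. Surgical carryover would have to last for weeks and fall mainly in the relapsers to explain the difference. That is unlikely, although you could check by plotting levels against sampling day.

Any surviving tumour cells in two of the non-relapsers were also exposed to mitotane, which might reduce their output. Their exposure was short and subtherapeutic, however, and two patients cannot readily account for a threefold shift with modest overlap. As a rough estimate from the ranks, dropping them would leave p at around 0.01 or below, even if they had the two lowest values. Treatment started after sampling cannot have altered the measurement, although it could influence who later relapsed.

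After the blood is drawn, the molecule waits through clotting, storage and thawing, largely protected by proteins or vesicles. Blood cells can release microRNAs during that wait, and the cel-miR-39 spike corrects only for losses after it is added. But miR-483-5p is not one of the dominant red-cell microRNAs, and handling would have to differ substantially and systematically with an outcome that was still unknown. Nothing you describe suggests that.

She could conclude that higher serum miR-483-5p at 13–90 days after surgery is associated with relapse within three years in this cohort, making it a promising candidate prognostic marker. Residual disease is a plausible explanation, though the assay does not identify the source. With 24 patients, she cannot yet establish a clinical cutoff or show that it adds information beyond stage, resection status and Ki-67, which would need a larger, independent cohort.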